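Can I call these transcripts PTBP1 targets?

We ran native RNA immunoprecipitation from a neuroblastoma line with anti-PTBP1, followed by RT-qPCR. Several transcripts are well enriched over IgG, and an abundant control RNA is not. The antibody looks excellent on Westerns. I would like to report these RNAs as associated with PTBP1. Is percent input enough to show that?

Best answer: Percent input measures recovery, whichever protein is responsible. Your antibody might also catch folded PTBP2, a close paralog that binds many of the same RNAs, even if it ignores denatured PTBP2 on a membrane. Both your negative controls would still pass.

The key addition is the same pulldown from PTBP1-knockout cells. Run wild type alongside, and split every input, IgG and IP sample between qPCR and selective blots for PTBP1 and PTBP2. Blot the IP for PTBP2 even when you cannot see it in lysate, as enrichment can bring it into view. An siRNA experiment is less conclusive because residual PTBP1 can still recover RNA.

If PTBP2 and your transcripts are present in knockout input but drop out of its IP, recovery requires PTBP1. If both stay above IgG, the antibody cross-reacts. The RNAs might still associate with PTBP1, but assigning them will take another antibody that passes this test.

Check the inputs carefully, because PTBP2 often rises when PTBP1 is removed. The knockout signal can therefore overstate its contribution in wild type.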